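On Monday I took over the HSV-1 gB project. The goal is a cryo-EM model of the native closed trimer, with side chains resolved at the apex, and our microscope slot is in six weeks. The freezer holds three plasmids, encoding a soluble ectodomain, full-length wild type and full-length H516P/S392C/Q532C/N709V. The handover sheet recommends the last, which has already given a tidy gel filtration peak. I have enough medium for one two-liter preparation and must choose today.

Particles on a gB grid are snapshots of whichever shapes the sequence favors and the extraction preserves. In wild type, the membrane-proximal region grips the fusion loops while a helix near 90–105 tethers adjacent protomers, so mild detergent leaves most trimers shut. Opening bends the central helices, and they straighten again in postfusion. H516P suits only the bent stage. The recommended plasmid would thus give me a homogeneous sample of primed protein, which gel filtration would not flag. The ectodomain sacrifices the membrane-side restraints.

My two liters go to wild type. I will verify that it encodes 31–904 after a signal peptide and tag, transfect human suspension cells, and solubilize at pH 8 in DDM/CHS.

For collection, I will budget on discarding about a fifth of the trimers as primed or postfusion, treating that as a provisional figure. A further 3D classification of everything resembling prefusion will tell me the real split. Only sealed trimers with straight, bundled helices enter final refinement.

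Should heterogeneity defeat me, my fallback is S392C/A527C with no proline, accepting a distorted loop at 392.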